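Under a super-resolution microscope, a rare receptor on a yeast organelle shows up as a few scattered specks. Their randomness probably lowers its measured overlap with a membrane marker, so samples richer in the receptor can appear better colocalised without any change in its placement.

In ion-conductance microscopy, the probe's clearance depends on the charge beneath it. A nearly neutral layer on strongly charged mica therefore measures too thick, and averaging opposite voltages fails to cancel the error. Both methods let a sample's other properties leak into the answer.

**A worked case**

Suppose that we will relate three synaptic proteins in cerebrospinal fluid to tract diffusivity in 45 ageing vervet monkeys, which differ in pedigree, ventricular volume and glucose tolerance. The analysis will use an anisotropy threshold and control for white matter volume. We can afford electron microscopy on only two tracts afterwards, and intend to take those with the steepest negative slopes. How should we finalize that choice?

Selecting the largest effects is risky when the subjects vary in something that leaks into the measurement, because selection can favour the largest leak. What abundance and charge do in those microscopes, ventricular size may do here. In older humans, large ventricles may both dilute proteins and raise apparent diffusivity by contributing fluid to voxels. This needs checking in vervets, where it could direct our microscopy to tracts distinguished mainly by bordering fluid.

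Such slopes can withstand thresholding and control for white matter volume. Before booking the microscope, regress ventricular volume on intracranial volume and take the standardized residual. Refit every combination of protein and tract with it, since the sensitivity of one does not predict that of another. Compare coefficients and confidence intervals in the same monkeys. A fading slope may still involve real degeneration, but for a link beyond ventricular enlargement, choose tracts whose slopes hold after adjustment.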